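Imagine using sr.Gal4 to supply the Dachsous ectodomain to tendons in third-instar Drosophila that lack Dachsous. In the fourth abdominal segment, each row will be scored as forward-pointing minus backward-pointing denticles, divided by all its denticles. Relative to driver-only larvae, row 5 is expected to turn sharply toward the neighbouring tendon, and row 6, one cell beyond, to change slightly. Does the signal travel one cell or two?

Rows two cells out shift weakly even in larvae lacking the partner, Fat. So write row 6's change as E = R + B, where R is relay and B is background, assumed to add. E alone cannot establish R.

In fat mutants the partners cannot bind, so the same transgene's change from their own baseline is C = B′. Assuming also that B′ ≈ B gives R ≈ E − C.

Measure C, and report one cell unless E − C, judged by its confidence interval across larvae, clearly follows row 5's turn.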